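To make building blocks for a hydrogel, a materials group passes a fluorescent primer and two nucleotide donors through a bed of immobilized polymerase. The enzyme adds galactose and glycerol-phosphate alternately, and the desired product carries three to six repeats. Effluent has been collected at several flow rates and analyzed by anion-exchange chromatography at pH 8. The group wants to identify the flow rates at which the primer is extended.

Divide the tagged material into unreacted primer U, short products S and longer products L. The fraction extended is

true conversion = (S + L) / (U + S + L).

Now consider where each pool elutes. Long chains bind strongly and emerge late. On a short chain, however, the retention gained from each glycerol-phosphate can be largely lost with each galactose. Products with five repeats or more may thus share the primer's peak. If all of S hides there, integrating later peaks gives

apparent conversion = L / (U + S + L).

The shortfall is S / (U + S + L), which may be nearly everything this reactor is meant to make. A shallower gradient may not recover it. The group should separate S from U by electrophoresis.

First, prepare reference oligomers one transfer at a time, alternating enzyme mutants that each retain one functional transferase domain and removing the protein by filtration after every step. Check that these separate from the primer on 25% polyacrylamide. Inject them too, since the cancellation is documented for only one polymer family and column type.

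Second, collect effluent using 50–250 µM primer and 5 mM of each donor. Prepare controls with enzyme-free support, without primer and with each donor alone. Use 25–50 nM soluble wild-type enzyme as a positive control. Keep the bed's enzyme loading low, because the polymerase can start unprimed chains.

Third, combine each quenched sample with one volume of 2 M sucrose and run the 25% gel, always including untreated primer. Record fluorescence, which should distinguish tagged chains, before staining with Alcian blue and silver, which may miss the smallest ones.

Finally, accept a flow rate when it yields a primer-dependent ladder or smear that differs from the primer and single-donor lanes. Judge lengths against the references, because both tag and charge influence migration.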